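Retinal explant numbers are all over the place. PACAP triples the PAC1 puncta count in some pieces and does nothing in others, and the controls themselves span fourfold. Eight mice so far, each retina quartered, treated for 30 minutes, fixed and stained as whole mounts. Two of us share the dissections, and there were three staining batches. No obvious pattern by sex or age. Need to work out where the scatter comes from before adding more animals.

My best bet is variable tissue health and handling, followed by staining batch and sampling. Start with the existing data: plot log counts by dissector, time to fixation, batch and retinal position, pairing treated pieces with controls from the same retina.

1. Damage or delay can raise baseline puncta and blunt the response. Suspect this if nonresponders have high controls, swollen cells or a common dissector. Standardize lighting and dissection time, allow 30 minutes of recovery in carbogenated Ames' medium at 32°C, and avoid cut edges.
2. Staining differences would shift whole batches together, while poor penetration makes counts fall with depth. Fix for identical times and stain everything with one antibody mix.
3. Sampling matters because cell density varies with layer and eccentricity. Match both, rotate treatments among quadrants, and count per cell.
4. Residual vitreous can impede peptide access, giving normal baselines without a response. Remove it consistently, and use fresh PACAP aliquots with 0.1% BSA to limit adsorption.

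The quickest check is to recount a blinded subset at matched depths with one thresholding rule. If the scatter remains unexplained, use two mice, each person dissecting one eye from each, with two vehicle and two PACAP quarters per retina, all stained together. Should duplicates still disagree, try cryosections. Size the final study with the mouse as your unit.

If healthy controls stay high, dissection might be releasing endogenous PACAP. This is speculative in retina, but you can check by comparing recovery with and without a reversible PAC1 antagonist, washed out before treatment.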